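A channel 40 µm deep, cast in a water-softening polymer and cellulose film, may be only 10–20 µm deep after soaking and heat sealing. Inspecting the fresh casting therefore overstates the eventual flow. Heat-pressing the film on its mold helps, possibly by densifying it, but the cross-section after sealing is what counts.

Leishmania parasites arrested by certain drugs can exclude a death stain, yet mostly fail to regrow. The stain certifies an intact membrane, and division takes much more. Some lines that stain worse even recover better, for unknown reasons.

In both cases, an inspection covers one requirement and is taken as proof of them all.

Exercise

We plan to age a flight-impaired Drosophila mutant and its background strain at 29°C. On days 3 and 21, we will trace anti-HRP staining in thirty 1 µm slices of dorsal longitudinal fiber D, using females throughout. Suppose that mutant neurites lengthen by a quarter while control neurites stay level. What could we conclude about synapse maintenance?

Solution

A shape is being asked to vouch for machinery within it, and shapes can survive when more demanding requirements fail. The traced arbor corresponds to the open casting or the intact parasite, and equipped synapses correspond to flow or regrowth. Calling these junctions well maintained could therefore clear a gene that is needed to maintain them. We can conclude only that the arbor grew. Unlike the channel, it may not reveal a failure through a later measurement of size.

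HRP labels neuronal membrane with or without synapses. In aging mutants that fly poorly, length often rises or holds while synapses decay, and its direction varies with background and perturbation. Add Synapsin and dPak stains, identify boutons in the HRP channel alone, and calculate the percentage positive for each. Test the genotype-by-age interaction. A steeper fall in the mutant would support a maintenance defect despite the growth.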